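A green neuron in the neocortex of a G42 mouse fires narrow spikes, up to about two hundred a second. Move your electrode to piriform cortex, and the green cells fire broad spikes at a third of that rate. The same reporter has picked out a different population.

Fly geneticists meet something similar over time. They mark mutant ovarian cells with fluorescence, but in older egg chambers normal cells can light up too, probably because repression becomes inadequate. A strong defect then looks patchy. Change the place or the stage, you see, and a label can acquire new owners.

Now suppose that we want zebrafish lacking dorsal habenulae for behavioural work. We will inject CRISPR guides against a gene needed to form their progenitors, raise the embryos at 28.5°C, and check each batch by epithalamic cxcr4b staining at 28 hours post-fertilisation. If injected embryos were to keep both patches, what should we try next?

Our test of success rests on one label at one age, and any other cells wearing it will make a real removal look incomplete. Here cxcr4b is the green, and pineal projection neurons are our slow piriform cells, or our glowing normal ones. We might redesign guides that already work.

At 28 hours, the two patches consist mainly of those pineal neurons, and can stay when habenular progenitors never form. The normal habenular contribution is at most a few cells on the left. The fly worker escapes by looking earlier, but we must look later. So keep the guides for now, and repeat the stain at about 36 hours beside stage-matched controls. Outline the pineal, score only the habenulae flanking it, and confirm their loss with brn3a at 48 hours.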